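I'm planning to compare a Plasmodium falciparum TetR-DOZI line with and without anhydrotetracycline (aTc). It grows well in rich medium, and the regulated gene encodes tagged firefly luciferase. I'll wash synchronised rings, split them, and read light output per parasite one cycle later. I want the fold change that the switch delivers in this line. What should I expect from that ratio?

Your reference is an engineered, drug-treated culture, and such controls can shrink an effect by producing some of it themselves. Solvents given to infected control mice, for example, can relieve disease and make a drug look feeble. With a native transport protein, a healthy-looking TetR-DOZI line may already fall short of its parent on aTc, probably through incomplete rescue, so the ratio misses part of the protein's contribution.

That error needs a normal activity to fall short of. The parasite has no luciferase of its own, and the gap between on and off is exactly what you want. Expect less light without aTc, by an amount that depends on your construct. Use the ordinary two-arm comparison: subtract background, divide the signal with aTc by the signal without it, and report that fold change across independent cultures.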